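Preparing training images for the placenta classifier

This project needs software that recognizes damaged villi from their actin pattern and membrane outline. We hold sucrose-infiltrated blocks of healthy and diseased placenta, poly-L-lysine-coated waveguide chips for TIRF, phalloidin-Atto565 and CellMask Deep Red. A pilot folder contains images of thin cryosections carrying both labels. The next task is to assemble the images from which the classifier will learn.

Build the training set from adjacent sections stained on separate chips.

1. Give one phalloidin and the other CellMask. Together they leave bright actin-channel spots, with either Atto565 or Atto647N, which software could learn as disease.
2. Illuminate the membrane chip through its waveguide until background plateaus before recording, because CellMask also binds the chip.
3. Exclude scattered dense spots from pilot annotations, since they are probable artifacts.
4. Compare phalloidin-only and double-stained images at matching settings, because evidence for this effect is limited. Spots in both call for another explanation.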